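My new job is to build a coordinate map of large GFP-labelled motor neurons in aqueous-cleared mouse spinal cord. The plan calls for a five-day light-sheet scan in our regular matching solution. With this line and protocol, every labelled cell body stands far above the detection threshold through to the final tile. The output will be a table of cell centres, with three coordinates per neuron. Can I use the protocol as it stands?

GFP in cleared mouse cord loses brightness during days of imaging in plain solution, so the end of a scan is dimmer than its beginning. I need to decide whether that can reach my table.

It would if I were comparing expression between segments, because acquisition order would be mixed into the intensities. It would also matter if faint cells could slip under the threshold and go missing from late tiles. For either job, I would put 1% (w/w) EDTP, sold as Quadrol, into the matching solution and the agarose to reduce the fading.

Neither applies to me. All the labelled cell bodies remain easy to detect at the end, and I am reporting only where they are. A somewhat dimmer motor neuron still has the same centre. Changing the medium would mean confirming tissue size and refractive index again, without adding a single cell to the map.

I'll keep the regular solution, run the five-day scan, and export the coordinates as planned.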